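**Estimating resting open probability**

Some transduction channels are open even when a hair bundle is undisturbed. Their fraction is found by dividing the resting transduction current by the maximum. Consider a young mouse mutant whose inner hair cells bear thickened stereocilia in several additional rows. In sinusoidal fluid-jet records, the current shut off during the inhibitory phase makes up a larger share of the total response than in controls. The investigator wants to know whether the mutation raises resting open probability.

The denominator needs attention first, since an underestimated maximum inflates the fraction even when gating is unchanged. A malformed bundle may reach an apparent plateau with some rows barely stimulated. Stronger oscillation is no remedy, because the bundle can split before those rows contribute.

Instead, choose an amplitude that leaves the bundle intact and present the same burst twice, inserting a sustained deflection toward the tallest row. Begin this offset at roughly a quarter of peak drive and raise it carefully until the later response grows no further. Calculate R = I2/I1 from the mean peak-to-peak currents of the two bursts. If R exceeds one, and does so only with the offset, the original denominator was probably too small.

Then calculate Po = Irest/Imax, using the largest reproducible response from the undamaged bundle. Measure Irest before the offset, and verify that inhibitory half-cycles close the channels. Where saturation remains doubtful, Imax is a lower bound and Po an upper bound. Experience with this procedure is narrow, so R must be measured afresh in each mutant and its controls.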